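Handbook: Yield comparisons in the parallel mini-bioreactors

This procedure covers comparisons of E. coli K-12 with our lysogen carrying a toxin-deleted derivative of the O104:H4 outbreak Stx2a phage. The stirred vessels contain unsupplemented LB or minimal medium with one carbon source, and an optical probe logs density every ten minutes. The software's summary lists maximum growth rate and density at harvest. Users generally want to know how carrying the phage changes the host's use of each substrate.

Harvest density is what grew minus what lysed. In LB, K-12 carrying the outbreak phage or a close relative can grow normally, then drop early in stationary phase to around 10-30% of the parent's final optical density (OD). The prophage apparently induces with nothing added. The software summary cannot distinguish this from poor substrate use.

1. Confirm the phage, and measure its uninduced release during a pilot run. Our derivative probably crashes if its induction and lysis genes are intact, but this is untested, and reactor aeration may matter. The Stx2a label is no guide, because 933W lysogens can release no detectable phage.

2. Inspect the complete 24-hour log for every vessel. Tabulate doubling time, peak OD, final OD, and 1 − final/peak. This matters most, because neither an endpoint nor a titer reveals a decline.

3. Save exponential starter and final whole culture for every medium. Whole culture retains the released phage DNA that a pellet would lose.

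4. Run qPCR for one phage gene and one chromosomal reference. Compute ΔCt = Ct(phage) − Ct(reference), then ΔΔCt = ΔCt(final) − ΔCt(starter), then the fold increase, 2^(−ΔΔCt). Each medium needs its own value because amplification can be enormous in LB and absent on glucose.

5. Flag vessels with both falling OD and a large increase as probable induction. The curve shows the loss, while the semi-quantitative ratio links it to the phage.

6. Compare minimal-medium defects with their copy increases. A separate metabolic cost is supported when the two do not track each other. Where an LB starter causes two growth phases, fit the later one, since the first reflects carried-over nutrients.

7. Plate samples across any decline and test survivors by colony PCR. Counts check that cells died, and PCR checks that those remaining are still lysogens.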